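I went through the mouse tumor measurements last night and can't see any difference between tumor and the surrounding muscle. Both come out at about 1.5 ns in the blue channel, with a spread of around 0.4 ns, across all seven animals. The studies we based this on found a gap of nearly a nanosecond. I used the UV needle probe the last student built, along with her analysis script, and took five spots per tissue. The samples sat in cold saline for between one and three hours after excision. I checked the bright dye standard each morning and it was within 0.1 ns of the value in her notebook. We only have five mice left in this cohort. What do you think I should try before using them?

Measure the probe's own background first. UV can make fiber and glue fluoresce enough to pull weak tissue signals toward one lifetime, while a bright dye still reads correctly. I'd work in this order:

1. Record plain saline in a dark container at your tissue settings. If the signal exceeds roughly 5 to 10% of the tissue signal, subtract it from your saved decays and refit, which may rescue those seven animals. Confirm by diluting the dye to tissue brightness and seeing whether it shifts toward 1.5 ns. If the probe uses one germanium-core double-clad fiber, its glow should come mainly from the launch end, ahead of the tissue pulse by about 10 ns per meter. In that case, refit from the valley between them, checking that the blank is flat from there on. Glow from glue at the tip can't be excluded this way. If background still dominates, rebuild with high-OH silica and low-fluorescence adhesive.
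2. Test the delay after excision, since hours in cold saline alter NADH and can erase metabolic contrast. Measure spare tissue from someone's scheduled cull immediately, then after 30, 60 and 180 minutes in saline.
3. Overlay normalized raw tumor and muscle decays. If they differ but the fits don't, look for fixed parameters, tight bounds or an old instrument response in the script. Check that your wavelengths and definition of mean lifetime match the papers, too.

Then use just one mouse, measuring under anesthesia if your protocol allows, or within minutes of excision. Sample viable tumor rim and muscle from the opposite side, and confirm the sites by histology, since adjacent muscle may be infiltrated. Hold the other four, within their humane endpoints, until that result makes sense.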